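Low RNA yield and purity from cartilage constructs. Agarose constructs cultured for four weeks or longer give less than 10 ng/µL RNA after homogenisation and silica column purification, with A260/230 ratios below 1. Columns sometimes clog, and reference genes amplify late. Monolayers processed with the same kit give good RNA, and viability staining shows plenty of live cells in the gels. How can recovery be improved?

Agarose and accumulated proteoglycan are probably clogging the silica and carrying over guanidine, so remove them before the column.

Snap-freeze and pulverise each construct, then homogenise in 1 mL TRIzol per 50 mg, without heating. Spin at 12,000 g for ten minutes at 4°C and keep the supernatant. Add 0.2 mL chloroform per mL, separate, and re-extract the aqueous phase with chloroform. Mix with an equal volume of 70% ethanol and load. Add an extra wash and elute in 30 µL, passing the eluate through twice.

If clogging persists, switch to a CTAB plant RNA method, which is designed for polysaccharides. Test first on monolayer cells with and without blank agarose. If both recover well and constructs give clean but scarce RNA, pool two or three.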